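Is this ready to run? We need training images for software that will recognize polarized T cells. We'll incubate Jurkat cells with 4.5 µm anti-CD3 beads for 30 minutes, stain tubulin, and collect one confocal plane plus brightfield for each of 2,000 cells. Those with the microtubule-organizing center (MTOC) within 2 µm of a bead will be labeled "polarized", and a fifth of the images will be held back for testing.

Your labeling rule takes nearness to an object as proof of arrival at the cell boundary, without establishing that the object is still at the boundary. Any rule like that lumps together cells that reached toward something and cells that consumed it.

Here the second group could be substantial, since Jurkat cells can engulf these beads efficiently, and both brightfield and single planes can miss it. Internal beads lying near the MTOC would inflate your positive class. The software could learn to call uptake polarization, and still test well, because the held-back images share the error.

So change the stimulus to a flat one before collecting. Treat glass chambers with 25 µg/ml anti-mouse IgG for an hour at 37°C, add cells preincubated on ice with 1 µg/ml mouse anti-CD3, and fix after 15 minutes at 37°C. Stain with rabbit anti-tubulin and phalloidin, and acquire stacks at roughly 0.2 µm spacing. Assign the "polarized" label only when xz and yz views place the MTOC at the glass and in the middle of the contact.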